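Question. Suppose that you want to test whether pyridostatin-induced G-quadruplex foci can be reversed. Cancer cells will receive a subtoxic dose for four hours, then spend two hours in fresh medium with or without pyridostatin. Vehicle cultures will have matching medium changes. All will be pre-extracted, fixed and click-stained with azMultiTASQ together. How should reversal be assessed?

Model answer. Loss of dying cells might distort the counts, but the dose is subtoxic.

In any reversal experiment, the means of undoing a response may produce a signal of its own. The destabilizer PhpC, for example, can raise azMultiTASQ counts by an unknown route, hiding its suppression of a stabilizer's effect unless it is given a separate baseline.

That problem needs an extra agent acting on the cells. Here the ligand is merely withdrawn, and every culture is handled alike, so there is no additional baseline to measure.

Use the ordinary comparison. Confirm that continued pyridostatin gives more foci than vehicle, then compare washed-out with continuously treated cells, compartment by compartment. Consistently lower counts after washout, approaching vehicle, indicate reversal.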